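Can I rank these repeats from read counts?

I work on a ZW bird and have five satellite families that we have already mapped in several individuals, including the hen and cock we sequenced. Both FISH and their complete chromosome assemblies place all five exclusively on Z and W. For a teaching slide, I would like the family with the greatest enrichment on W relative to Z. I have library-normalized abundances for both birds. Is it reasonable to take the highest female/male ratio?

That ranking can mislead when you are screening unmapped satellites. Autosomal copies pull the ratio toward 1, autosomal differences between individuals can imitate sex linkage, and read totals say nothing about position. In such a screen, you would reserve a good share of probes for abundant families regardless of bias.

Your five families, however, have no autosomal sites in the very birds you sequenced. You also know their positions already and are asking only about relative amounts. Go ahead and take the highest ratio.

With no autosomal contribution, the female/male ratio is approximately R = (Z + W) / (2Z), where Z and W are the amounts on each chromosome. Rearranging gives W/Z = 2R − 1. A ratio of 3, for instance, implies about five times as much on W as on Z. Sorting by R therefore sorts by the enrichment you want.

The estimate assumes similar amounts on the different Z copies, so treat close scores as ties and use your existing images to pick the cleaner signal.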